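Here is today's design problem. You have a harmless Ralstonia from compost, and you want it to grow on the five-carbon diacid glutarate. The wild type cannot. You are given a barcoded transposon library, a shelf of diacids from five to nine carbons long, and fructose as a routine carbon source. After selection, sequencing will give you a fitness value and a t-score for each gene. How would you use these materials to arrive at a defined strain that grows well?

Most people would delete the top-scoring gene and expect good growth. The flaw is that fitness is relative. When most of the pool cannot grow, even a poor grower can score enormously.

In one Ralstonia strain, deleting the hugely enriched repressor gives very little growth on glutarate. Deleting a weakly enriched repressor gives none. Delete both, and growth is robust. The screen doesn't test that combination, because each mutant normally has one insertion. Why both are needed remains unconfirmed, and we know this for just one pair, so you must measure growth in your isolate.

First, screen the related diacids and your fructose control alongside glutarate. List the regulators with positive glutarate scores, however far they trail. Fitness above 1 with a t-score above 4 on at least one test substrate is a workable filter.

Second, delete the top hit in frame. Grow it beside wild type, in replicate, with glutarate as sole carbon source.

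Third, if it grows poorly, find a partner. One workable way is to look for strong enrichment on a related diacid but not on fructose, backed by neighboring catabolic genes or by what its homologs regulate. The known partner scores strongly on adipate, one carbon longer.

Fourth, and this matters most, add that deletion even if it gives no growth by itself. Compare the double with both singles and wild type for lag, rate and final density. Include the related diacids, because scores can miss costs. The known top deletion worsens adipate growth despite a neutral score there, whereas the double grows well.

If your double also fails on glutarate, go back and retest clones isolated from the enriched pool.

So what do you keep? Keep a single deletion if it grows well enough on the substrates you need. Otherwise, test the double before you discard either gene.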